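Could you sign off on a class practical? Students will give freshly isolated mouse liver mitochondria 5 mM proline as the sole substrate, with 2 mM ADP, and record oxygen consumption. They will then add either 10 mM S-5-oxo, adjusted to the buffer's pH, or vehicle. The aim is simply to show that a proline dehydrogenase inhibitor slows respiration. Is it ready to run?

The usual concern is that glutamate and malate would swamp the proline signal, but you are adding neither.

What made me pause is that the whole exercise hangs on one inhibitor. A compound can work in one organ and fail in another, making an active enzyme look idle. This one does so, for unknown reasons: mouse kidney mitochondria keep respiring on proline in 10 mM S-5-oxo, although the older inhibitor THFA slows both kidney and liver. A class given kidney could wrongly decide that proline dehydrogenase wasn't involved.

That mistake requires a preparation in which the compound fails, and your students will have mouse liver, at just the substrate and inhibitor concentrations where it is known to work. Go ahead with 5 mM proline, 2 mM ADP and 10 mM S-5-oxo, and expect slower oxygen consumption than with vehicle.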